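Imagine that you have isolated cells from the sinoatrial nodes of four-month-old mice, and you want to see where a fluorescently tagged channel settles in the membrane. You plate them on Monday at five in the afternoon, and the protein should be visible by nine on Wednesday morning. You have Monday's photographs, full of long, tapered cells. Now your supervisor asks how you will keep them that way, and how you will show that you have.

Most of us would add 10 mM butanedione monoxime, or BDM, and photograph a lovely cell on Wednesday. The trouble is that you can find one even in a deteriorating dish. BDM stops contraction, yet over those 40 hours the population shortens and rounds up as though you had added nothing.

So reach for 20 µM (S)-nitro-blebbistatin. It keeps the length, and it keeps the share of cells that are spindles. Plain blebbistatin, around 6.5 µM, keeps the length but costs you a few spindles. Start on laminin with drug and 10% serum. Four hours later, at 37°C, go serum-free with drug and vector. Wash before any functional test.

Will that hold in your hands? Labs disagree, so check. Share each isolation among these drugs and a drug-free dish, and shoot wide fields at random on both days. Count every cell, especially the round ones. Divide elongated cells by that total and multiply by 100. Trace midline lengths, say which cells you traced, and watch the totals for detachment. Those numbers are what you show your supervisor.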